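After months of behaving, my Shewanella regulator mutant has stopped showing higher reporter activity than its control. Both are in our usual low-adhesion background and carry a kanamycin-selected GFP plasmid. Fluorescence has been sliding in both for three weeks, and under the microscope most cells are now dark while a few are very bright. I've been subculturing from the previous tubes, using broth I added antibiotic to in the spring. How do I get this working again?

Your cultures have probably been taken over by cells that lost the plasmid, helped by weak selection and weeks of subculturing. Kanamycin is fairly stable, but I wouldn't trust that old broth. Restart from the freezer.

1. Streak both strains from stocks predating the decline onto fresh LB with kanamycin, usually 50 µg/mL, at 30 °C.
2. Pick three fluorescent colonies of each into broth with freshly added kanamycin, and check that the cells are uniformly green.
3. Assay at matched density and aeration, since GFP needs oxygen to mature. Include plasmid-free cells for background.

Meanwhile, plate dilutions of a current culture with and without kanamycin. Far fewer colonies on kanamycin means plasmid loss. Similar counts with mostly dark colonies suggest a mutated reporter or a resistant contaminant, so check their identity and sequence the plasmid. Growth of plasmid-free Shewanella in the old broth, but not in fresh, confirms failed selection.

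If the frozen stocks are also mixed, reintroduce verified plasmid. If fluorescence returns but the difference doesn't, check the mutant by PCR. Should the fading recur, move to a lower-copy vector or chromosomal reporter.

From now on, start each experiment from a plate less than a week old, and leave out the data from these three weeks.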